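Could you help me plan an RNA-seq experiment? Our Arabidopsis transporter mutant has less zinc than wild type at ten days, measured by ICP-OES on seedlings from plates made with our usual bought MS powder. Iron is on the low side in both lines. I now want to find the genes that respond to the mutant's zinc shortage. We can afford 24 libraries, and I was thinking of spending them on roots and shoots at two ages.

Find out which medium produces the shortage before paying for libraries. Some MS powder carries citrate, a chelator outside the standard recipe, and one product supplies 50 µM. It can reduce seedling iron and bring out zinc differences between genotypes. Your gene list could therefore describe a response to an ingredient you never recorded.

1. Ask the manufacturer about all chelators and stabilisers. Running the medium through your ICP-OES will not detect citrate.
2. Mix MS from single salts and prepare portions with 0, 50 and 100 µM citrate, all at pH 5.7. Keep your powder as a fourth condition.
3. Measure both metals in both lines on day 10, using three or more pools of around 200 seedlings per condition. Test whether the genotype effect changes with citrate.
4. If it does, sequence two genotypes, two tissues and two citrate levels (0 and an effective dose) in triplicate. If it does not, keep your two ages and use the homemade baseline.

This concern rests on limited work with one mutant, which is why I would check yours first.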